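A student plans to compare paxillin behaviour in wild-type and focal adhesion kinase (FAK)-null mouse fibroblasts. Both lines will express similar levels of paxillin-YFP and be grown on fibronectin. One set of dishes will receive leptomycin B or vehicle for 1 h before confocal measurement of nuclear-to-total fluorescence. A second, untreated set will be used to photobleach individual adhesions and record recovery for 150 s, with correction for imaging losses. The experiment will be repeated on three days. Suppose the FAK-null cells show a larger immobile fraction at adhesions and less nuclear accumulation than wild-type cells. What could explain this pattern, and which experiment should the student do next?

Your two readouts respond to different things. The immobile fraction is the paxillin that fails to exchange within 150 s, while nuclear accumulation under leptomycin B mainly reflects import from the available cytoplasmic pool once CRM1 export is blocked. FAK promotes adhesion turnover, so its loss could plausibly affect both by holding paxillin at adhesions for longer.

One might worry that leptomycin B itself changes adhesion exchange by trapping paxillin or its partners in the nucleus. It cannot cause your photobleaching difference, because those dishes never see the drug. To explain the nuclear result, it would have to alter adhesion release substantially and differently in the two lines within an hour. That is possible, but less likely than the difference you already see in untreated cells.

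Cell shape also affects nuclear-to-total fluorescence, and FAK-null cells tend to be rounder. This could matter in a single optical section, but using whole-cell stacks and comparing each line with its vehicle control should remove most of it.

The more substantial question is whether FAK is responsible, since separately established lines can differ in Pyk2 levels, p53 status and transport capacity. Retention also needs to deplete the soluble pool appreciably to slow import, because molecules that look immobile over 150 s may still exchange within an hour. If these differences were unrelated to FAK, restoring it would leave them unchanged.

The likeliest explanation is that FAK loss stabilises paxillin at adhesions, leaving less available to enter the nucleus, possibly with a contribution from altered paxillin phosphorylation. I would next re-express FAK at near-normal levels in the null line, alongside an empty vector, and repeat both measurements. I expect the immobile fraction to fall and nuclear accumulation to recover. Including kinase-dead and Y397F FAK would then show whether catalytic activity and Src recruitment are needed.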